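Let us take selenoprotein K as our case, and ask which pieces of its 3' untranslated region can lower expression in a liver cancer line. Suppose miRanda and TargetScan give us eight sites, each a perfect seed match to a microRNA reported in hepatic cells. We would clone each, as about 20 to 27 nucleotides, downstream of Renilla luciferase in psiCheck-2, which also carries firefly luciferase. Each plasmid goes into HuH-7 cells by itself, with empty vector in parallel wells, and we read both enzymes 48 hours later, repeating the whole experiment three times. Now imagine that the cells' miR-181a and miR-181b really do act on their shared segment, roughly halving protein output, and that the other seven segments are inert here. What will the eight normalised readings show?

Each reading is the Renilla-to-firefly ratio for one construct divided by the same ratio for empty vector. Because both enzymes come from one plasmid, differences in transfection and cell number largely cancel. A misleading result with normal controls would therefore have to arise from something specific to the insert or its microRNA.

One candidate is microRNA abundance. A site could stand out because its microRNA is plentiful, while an equally good site stays silent because its partner is scarce, and empty vector would not reveal this. That would matter if the aim were to rank intrinsic site quality. The question, however, is which pieces lower expression in these cells, and abundance is a legitimate part of that answer. With seven segments taken to be inert, there are no competing active sites to misrank.

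A second candidate is saturation, since abundant reporter transcripts could exceed the available miR-181 and pull a true halving towards no effect. Erasing the signal would require most reporter messages to escape repression. Modest plasmid doses usually permit detection of endogenous microRNA activity, and the premise is that these microRNAs do halve output, so there is little reason to expect more than slight compression. The miR-181a and miR-181b effects should not be multiplied together, because they share a seed and occupy the same site, and the halving is their combined effect.

With empty vector set to 1, the miR-181a/b construct should read about 0.5 and the other seven about 1.0, within ordinary experimental scatter. The drop will come from Renilla, with firefly essentially unaffected by the insert. This identifies the one segment sufficient to repress a reporter in HuH-7 cells. A seed mutation or miR-181 inhibitor should restore its reading towards 1, while its role in the native selenoprotein K transcript would be a separate experiment.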